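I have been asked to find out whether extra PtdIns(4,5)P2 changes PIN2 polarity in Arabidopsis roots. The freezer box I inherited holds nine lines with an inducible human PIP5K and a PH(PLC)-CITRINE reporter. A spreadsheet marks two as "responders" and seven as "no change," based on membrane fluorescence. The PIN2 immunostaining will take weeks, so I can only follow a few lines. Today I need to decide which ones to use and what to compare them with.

I should get lipid numbers for all nine before committing to any staining. "No change" describes only the reporter, which can sit in the cytosol of root cells even after PtdIns(4,5)P2 has soared. If I used such a line as my control, I might see the same PIN2 defect in both groups and wrongly conclude that the lipid is irrelevant.

So my first job is to sow the nine and their parent. At about six days, I will set up inducer and mock treatments, each at least in triplicate, with three seedlings to a tube. Each tube gets 10 µCi of ³²P-orthophosphate for roughly 20 hours. Then I extract, resolve the lipids by thin-layer chromatography, and read the plates on the phosphorimager. If isotope space is unavailable, I will arrange phosphoinositide mass spectrometry.

From each lane I need PtdInsP2 over total labeled phospholipid, PtdInsP over that total, and PtdInsP2 over PtdInsP. Dividing induced by mock gives me three fold changes. A usable line looks like the parent without inducer and repeatedly outdoes the parent's response in PtdInsP2 and the ratio. I will begin with twofold as the bar, knowing that it is untested and that my replicates may call for another. My controls will be the induced parent and each line's own mock.

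Next comes a series of doses and times on the chosen lines, where I expect substrate to drop as product builds. I want the earliest adequate point, because root defects can emerge within 12 hours and would muddy any polarity score.

I can also cross in a red PH(FAPP1). If that PtdIns4P reporter comes off the plasma membrane, I have supporting evidence of activity in the cells I will stain, which whole-seedling extracts cannot locate. Even then, my chromatography will not distinguish isomers, and a PIN2 shift could stem from losing PtdIns4P.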